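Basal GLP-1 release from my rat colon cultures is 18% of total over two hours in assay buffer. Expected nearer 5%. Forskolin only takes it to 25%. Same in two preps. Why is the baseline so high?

Most likely, damaged or detached L cells are adding stored GLP-1 to the supernatant, which would also explain the weak forskolin response. Wash gently with warm buffer containing calcium, magnesium and 0.1% BSA, and spin supernatants before freezing. If cultures look ragged, shorten the digestion.

Next, consider carryover or stimulation by the buffer. Wash three times, rest for 30 minutes, then replace with buffer containing 1 mM glucose and no glutamine. Poor lysate recovery also inflates percentages, so compare your lysis with acid ethanol extraction.

On one plate, collect time-zero and two-hour samples, spun and unspun, and measure LDH. High time-zero GLP-1 means carryover, a drop after spinning means detached cells, and rising LDH means damage. Include 10 µM each of forskolin and IBMX, which should at least double release from healthy cultures.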